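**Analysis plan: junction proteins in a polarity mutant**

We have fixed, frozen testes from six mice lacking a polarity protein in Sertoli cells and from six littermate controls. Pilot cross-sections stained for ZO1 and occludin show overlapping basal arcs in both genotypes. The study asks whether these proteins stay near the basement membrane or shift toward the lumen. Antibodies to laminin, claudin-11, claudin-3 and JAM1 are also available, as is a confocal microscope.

A hasty report would turn "the proteins remain basal" into "the network is intact." That error arises when sections are used to judge continuity, because a mesh cut edge-on can look similar whether connected or fragmented. Such a question requires surface views of whole tubules. Our question, however, concerns position between the basement membrane and the lumen. That axis lies within a cross-section, so we will use sections as usual.

1. We will cut sections of equal thickness at several separated levels of each testis and code the slides to conceal genotype.
2. We will stain both genotypes together for ZO1 and occludin, with laminin to mark the basement membrane and a nuclear counterstain. Slides without primary antibodies will establish background.
3. We will stain neighboring sections for claudin-11, claudin-3 and JAM1, since the last two can move while ZO1 and occludin stay basal.
4. We will sample nearly round profiles systematically, avoiding oblique cuts that distort distances. Each marker will be imaged at fixed settings without saturation.
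5. We will record tubule stage and compare like stages, because junctions remodel during the cycle. We will also note germ cell loss, which may alter staining and epithelial height.
6. We will measure background-corrected intensity along evenly spaced lines from the basement membrane to the lumen. For each marker, we will calculate the intensity-weighted mean distance from the membrane, both in micrometers and as a fraction of epithelial height.
7. We will average within tubules and then within mice, and report genotype differences with confidence intervals, treating the mouse as the experimental unit.

Greater distances in mutants will support a shift toward the lumen. If the distances are similar and the intervals narrow, we will conclude that the proteins remain near the basement membrane. The sections are sufficient for either conclusion.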